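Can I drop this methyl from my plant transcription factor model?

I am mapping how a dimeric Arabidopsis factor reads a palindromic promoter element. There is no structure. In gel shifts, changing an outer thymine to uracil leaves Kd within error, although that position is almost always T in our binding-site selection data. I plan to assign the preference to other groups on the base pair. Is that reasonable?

What stands out is that your factor strongly prefers T yet tolerates U. It may indeed read other groups. However, losing the methyl may also let it distort the DNA and regain the energy elsewhere, and Kd alone cannot separate these explanations.

1. Obtain four duplexes of roughly 60 base pairs, carrying T:A, U:A, C:G or 5-methyl-C:G. Alter just one half-site, keeping the other as an internal control.

2. Determine every Kd in replicate. If weak complexes fall apart in the gel, use competition against the labeled reference.

3. Calculate RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], and judge each against replicate error. RT is 0.59 kcal/mol at 25 °C, so a fivefold ratio is about 1 kcal/mol. The cytosine pair is the crucial addition because it tests the same methyl on another base.

4. Label one end of one strand, and run DNase I footprints of the T, U and methylcytosine duplexes without protein and at saturation. Compare the free lanes first for effects of the substitution itself. Differences confined to bound lanes indicate an altered complex. Protection of the untouched half-site confirms occupancy.

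5. Read the results together. Methylcytosine rescue with a normal footprint argues for keeping the methyl in your model. An altered uracil footprint means that its Kd cannot isolate the native contribution. If neither pair shows an effect, binding remains specific and the footprints agree, an important contact is unlikely. If both cytosine duplexes lose specific binding, failed rescue settles nothing, since the swap changes other groups too.

The evidence for this problem is narrow, its frequency is unknown, and compensation is an inference. DNase I also misses some rearrangements, and methyls affect DNA shape, so rescue does not prove physical contact. Until you have these data, mark the position as unresolved.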